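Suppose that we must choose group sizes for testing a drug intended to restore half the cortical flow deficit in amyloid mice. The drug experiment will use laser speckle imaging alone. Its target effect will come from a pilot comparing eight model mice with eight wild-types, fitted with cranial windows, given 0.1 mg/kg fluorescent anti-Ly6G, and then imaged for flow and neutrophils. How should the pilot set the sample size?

Begin with the pilot, where an aid to observation touches the process observed. Such aids can erase part of a difference even when applied equally. Electrically pacing cultured heart cells, for instance, can hide genetic differences in beat duration, probably by firing before their starting voltages diverge.

Here the label binds neutrophils, which block far more capillaries in the model. The pilot could therefore understate the deficit available for treatment. Since sample size varies with the inverse square of the effect, halving the apparent deficit would demand about four times as many mice.

Even a dose of anti-Ly6G too low to deplete neutrophils can raise flow in amyloid mice and not in wild-types, probably by reducing adhesion. Findings differ between laboratories, so let the pilot check it. Record flow before injection, then follow the same regions in both genotypes, with vehicle controls. Calculate group sizes from half the pre-injection deficit and the pre-injection variance.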